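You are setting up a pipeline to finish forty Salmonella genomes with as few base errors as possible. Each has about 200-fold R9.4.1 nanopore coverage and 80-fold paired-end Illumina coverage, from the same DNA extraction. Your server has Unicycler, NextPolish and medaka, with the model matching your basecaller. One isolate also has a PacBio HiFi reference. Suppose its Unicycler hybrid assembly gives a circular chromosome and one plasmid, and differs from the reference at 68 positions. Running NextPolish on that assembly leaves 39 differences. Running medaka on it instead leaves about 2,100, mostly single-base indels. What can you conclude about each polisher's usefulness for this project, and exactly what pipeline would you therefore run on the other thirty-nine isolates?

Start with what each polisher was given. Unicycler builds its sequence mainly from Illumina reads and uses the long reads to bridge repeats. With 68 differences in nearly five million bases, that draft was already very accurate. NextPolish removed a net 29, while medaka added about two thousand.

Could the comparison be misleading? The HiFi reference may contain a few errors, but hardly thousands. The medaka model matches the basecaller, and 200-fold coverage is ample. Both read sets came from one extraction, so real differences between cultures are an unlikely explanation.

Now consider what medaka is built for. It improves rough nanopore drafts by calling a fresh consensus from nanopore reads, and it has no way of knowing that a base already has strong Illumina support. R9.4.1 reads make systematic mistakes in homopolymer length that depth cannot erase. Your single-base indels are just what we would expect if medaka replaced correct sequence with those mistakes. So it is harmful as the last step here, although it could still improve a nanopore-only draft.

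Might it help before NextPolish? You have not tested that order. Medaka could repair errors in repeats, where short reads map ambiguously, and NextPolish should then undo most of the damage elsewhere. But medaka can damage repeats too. How much of that damage would really be beyond repair? Repeats make up only a few percent of a Salmonella genome, so most new indels should fall in unique sequence, where 80-fold Illumina coverage corrects them readily. Even inside a repeat, the copies usually share a homopolymer's length, and a read from the wrong copy still supplies the right correction.

The 39 survivors are different, because they have already resisted short-read polishing. Many may be positions that distinguish one repeat copy from another, which long reads anchored in the flanks can resolve. Medaka could fix most of those without the gain being visible in a total of 2,100. That would exchange stubborn errors for removable ones. The trade looks favourable, although its size cannot be calculated from these counts and has to be measured on the finished assembly.

For the other thirty-nine isolates, I would run Unicycler, then medaka once, then up to four rounds of NextPolish, stopping when the sequence no longer changes. Put the reference isolate through this first to confirm that it finishes below 39 differences. I am very sure that NextPolish belongs last, and moderately confident that medaka before it will give the fewest errors.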